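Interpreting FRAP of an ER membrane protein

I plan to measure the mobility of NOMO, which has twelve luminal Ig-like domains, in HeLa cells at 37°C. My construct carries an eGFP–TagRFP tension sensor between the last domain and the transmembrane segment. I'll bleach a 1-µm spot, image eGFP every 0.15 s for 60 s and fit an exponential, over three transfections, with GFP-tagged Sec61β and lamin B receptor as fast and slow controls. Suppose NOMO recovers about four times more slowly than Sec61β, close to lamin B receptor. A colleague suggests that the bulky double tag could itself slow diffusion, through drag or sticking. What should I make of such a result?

I'll start with what differs between NOMO and the controls besides NOMO itself. It carries two fluorescent proteins instead of one, and they sit in the lumen, so any tag effect needn't cancel.

Could drag give a factor of four? The sensor adds roughly 55 kDa to a protein of about 130 kDa. Even in free solution, that would slow a compact protein by only about 10 to 15%. Here much of the resistance comes from the anchor in a far more viscous membrane, and the tag leaves that anchor unchanged. Drag falls well short.

Sticking deserves more thought, because TagRFP can self-associate and fluorescent proteins can form stray disulfides in the lumen. But membrane diffusion depends only weakly on complex size, so dimers or small oligomers would not be enough. I would need large assemblies or prolonged binding to something stationary, affecting most of the fluorescent molecules. That would tend to show as puncta, whorls, a large immobile fraction or recovery that worsens with expression. With an even reticular signal at modest expression, I think it unlikely.

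I also wonder whether 0.15 s frames would miss some early Sec61β recovery. They might, but that would tend to make the fast control look slower and understate the gap.

I would read the result as NOMO having restricted mobility, comparable to lamin B receptor in this assay and consistent with tethering or assembly into larger complexes. The tag is an unlikely explanation for a fourfold difference, and the same sensor on a bare transmembrane anchor would answer your colleague directly. The recovery alone doesn't identify what restrains NOMO or show that it bears tension.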